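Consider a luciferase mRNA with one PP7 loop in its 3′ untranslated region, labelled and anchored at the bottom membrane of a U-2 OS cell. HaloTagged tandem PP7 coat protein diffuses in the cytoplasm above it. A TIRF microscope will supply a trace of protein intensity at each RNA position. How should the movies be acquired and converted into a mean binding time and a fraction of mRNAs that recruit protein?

A protein leaving at a constant rate gives exponential visits, with survival S(t) = exp(−t/τ). Here τ is about 3.6 s, despite nanomolar affinity.

Brief snapshots separated by Δ catch a fraction (τ/Δ)[1 − exp(−Δ/τ)] of visits, only a quarter at Δ = 15 s. Therefore label sparsely, use 100 ms exposures, and verify that visits span several frames. Segment the traces and fit the on-times, since off-times depend on concentration.

Competing ways of losing signal add their rates:

1/τ(observed) = k(off) + k(bleach) + k(tracking loss).

Bleaching grows with illumination, so vary power eightfold. Dissociation depends on the loop, so test one roughly tenfold weaker, always confirming that the RNA remains visible. Power-independent dwell that shortens on the weaker loop approximates residence time, although dropouts could trim it. Power-dependent dwell is a lower bound and calls for less light.

Finally, S(8 s) ≈ 0.11, so an 8 s minimum would ruin the dwell distribution. Repeated binding, however, gives an mRNA many chances to pass. Score recruitment in separate movies as at least one 8 s colocalisation per mRNA, requiring a no-loop control near zero.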